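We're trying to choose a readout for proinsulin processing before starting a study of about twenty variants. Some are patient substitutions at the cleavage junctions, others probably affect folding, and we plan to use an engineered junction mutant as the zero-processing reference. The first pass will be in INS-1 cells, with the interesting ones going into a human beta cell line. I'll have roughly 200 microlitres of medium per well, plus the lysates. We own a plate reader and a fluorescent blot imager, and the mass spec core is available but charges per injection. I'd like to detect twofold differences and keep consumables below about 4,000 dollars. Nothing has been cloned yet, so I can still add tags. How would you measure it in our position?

I'd insert superfolder GFP into the middle of C-peptide and measure processing by fluorescent blot. Junction and folding variants can alter ELISA epitopes, whereas the tag is the same throughout and distinguishes your construct from endogenous insulin in both lines.

1. Pilot wild type, both single junction mutants and one folding mutant. Mutate both junctions for your zero reference, since single mutants still get cut once. Blot it beside wild type in both INS-1 and the human line before calling it zero, because a mutant that resists one line's proteases may be cut in another.
2. At 48 to 72 hours after transfection, collect medium after an hour each in 2.8 and 16.7 mM glucose, then lyse. Concentrate the medium on GFP nanobody beads.
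3. Run reducing 12% gels and probe for GFP. Expect precursor near 36 kDa, intermediates near 33 and tagged C-peptide near 30. Include free GFP, since degradation can mimic processing.
4. Report each band as a fraction of the lane total across three independent transfections, which should resolve twofold changes.
5. Check poorly processed variants on nonreducing gels and by imaging. Disulfide-linked aggregates and ER retention point to misfolding, while junction mutants usually still get secreted.

Allow roughly 2,000 dollars for cloning and 1,200 for reagents. GFP can itself affect folding, so spend the remainder confirming a few hits untagged by mass spectrometry, which also identifies the cut junction. If tagged wild type processes poorly, switch to untagged constructs in INS-1 with human-specific proinsulin and C-peptide ELISAs, checking cross-reactivity with intermediates.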